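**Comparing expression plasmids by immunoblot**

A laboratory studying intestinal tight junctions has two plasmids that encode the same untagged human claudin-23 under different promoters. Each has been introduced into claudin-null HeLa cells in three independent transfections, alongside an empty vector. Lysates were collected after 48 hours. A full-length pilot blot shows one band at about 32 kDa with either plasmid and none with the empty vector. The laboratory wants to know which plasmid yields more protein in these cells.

The position of a claudin band needs special care when an antibody validated in transfected cells is applied to endogenous protein in an epithelium. There, claudin assemblies may survive SDS, and claudin-23 can run near 130 kDa. Identification then depends on viewing the whole lane and depleting the protein.

Here, every sample is a transfectant of a claudin-null host, and no position is being carried over to another cell type. The pilot shows only the monomer, and the empty vector establishes its identity. Ordinary densitometry at 32 kDa is appropriate, and no knockdown is needed.

1. Measure the protein concentration of each lysate. Prepare all samples with the reduction and heating conditions used for the pilot.
2. Run a dilution series of the strongest sample, and choose a load at which signal is proportional to the amount applied.
3. Load equal protein from all transfections on one 12% gel, including an empty-vector lane and a mass ladder.
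4. Transfer the proteins, stain the membrane for total protein and record the image.
5. Block, incubate with primary and secondary antibodies, wash after each, and take an unsaturated exposure.
6. Measure the 32 kDa band with a box of constant size, and subtract local background.
7. Divide each band's signal by the total-protein signal of its lane.
8. For each independent experiment, divide the normalized value for one plasmid by that for the other. Report the three ratios and their geometric mean.

The plasmid with the consistently higher value gives the greater yield under these conditions. That yield reflects both transfection efficiency and expression per cell, so a claim about promoter strength would also require a measure of plasmid delivery.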